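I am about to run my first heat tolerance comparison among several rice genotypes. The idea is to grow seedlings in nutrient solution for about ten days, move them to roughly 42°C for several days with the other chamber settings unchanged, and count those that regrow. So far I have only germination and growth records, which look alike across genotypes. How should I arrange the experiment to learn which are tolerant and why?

Make humidity a treatment. Heat every genotype at both a moderate level, such as 65%, and near saturation.

Leaving that setting unchanged adds drying stress, because at 65% humidity, warming from 28°C to 42°C more than doubles the air's vapor pressure deficit. Transpiration can then outrun uptake and kill shoots whose roots are underwater. Expect better survival in saturated air, although it suppresses evaporative cooling.

Pilot three and four days of heat to find an exposure that gives mixed outcomes. Replenish the solution daily, use about 50 seedlings per group in each of three independent experiments, and score after ten days of recovery.

At each humidity, subtract your reference genotype's survival from that of each other genotype. If a lead narrows in humid air, water retention probably contributed. Any lead left over suggests further protection, such as quicker heat shock protein induction.

This expectation rests on little genetic material. Test it by following leaf water content for at least 36 hours and logging leaf and solution temperatures. Do not assume it extends to brief shocks, flowering plants or fields.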